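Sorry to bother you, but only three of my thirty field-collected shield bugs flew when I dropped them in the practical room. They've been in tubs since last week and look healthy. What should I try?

My best bet is that they were too cool and the drop didn't prompt them. Many shield bugs simply fold up and fall when disturbed, so three in thirty doesn't mean the rest can't fly.

Give them 30 minutes at 27 to 30 °C in bright light, and test them in the same warmth around midday. Let each walk onto an upright pencil inside a mesh cage and allow five minutes, since they tend to climb to the tip and launch. Include your three fliers if you can identify them, as a check on the conditions.

If that fails, they may be too well fed and settled, so retry after a day with water but no food. If you collected them in autumn or winter, suspect diapause first, which can reduce flight. Two or three weeks with food at about 25 °C and 16 hours of light may bring them round, though some species need chilling first. Any recently moulted adults will also need a week or so to harden and mature.

To separate unwilling from unable, glue a few by the pronotum to a pin, lift their feet clear and blow gently on their heads. Sustained flapping means the problem is motivation. If they never flap, dissect a couple and compare their flight muscles with those of a known flier.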